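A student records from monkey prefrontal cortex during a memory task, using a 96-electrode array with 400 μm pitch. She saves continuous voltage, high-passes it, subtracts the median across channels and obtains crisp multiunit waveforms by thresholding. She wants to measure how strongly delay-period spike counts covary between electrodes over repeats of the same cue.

She should whiten across channels before detecting spikes, using a covariance estimated with spikes excluded.

**1. Why are her present crossings insufficient?**

The median captures only what the whole array shares. Residual background can carry separate electrodes over threshold at once, adding the same events to both counts. Correlations rise while waveforms still look crisp.

**2. What exactly should she compute?**

She decomposes the covariance of her preprocessed voltage X as EΛEᵀ and sets W = E(Λ + εI)^(−1/2)Eᵀ, where ε stabilizes near-zero eigenvalues. She marks events exceeding 3σ in WX, estimates the covariance of X again without them, and applies the resulting W to every sample. She then detects negative crossings, initially at 6σ of the whitened background, and aligns them to their minima.

**3. How will she know whether it helped?**

The method rests on limited experience, so she must compare both extractions. The fraction of events coinciding within ±0.5 ms should drop to roughly the other channel's rate times 1 ms. If firing rates drop too, she should match them before comparing correlations. If coincidences began at chance, she should expect little benefit.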